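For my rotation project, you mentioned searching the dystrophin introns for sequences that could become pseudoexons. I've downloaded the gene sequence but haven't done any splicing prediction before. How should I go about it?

I'd use SpliceAI to find nearly usable exons, then ask which single base changes would activate them. Start with known cases, because the gene spans over 2 Mb.

- Match your sequence to GRCh38 and the muscle transcript, NM_004006. DMD is on the minus strand, so check the orientation.
- Collect about twenty published pseudoexon variants from the literature and LOVD, and try them on the Broad's SpliceAI Lookup website to learn the output.
- Install SpliceAI and score the gene in overlapping chunks with 5 kb of context on each side. Confirm that it finds the annotated splice sites.
- Pair intronic acceptors with downstream donors about 50 to 300 bases away. Keep weak sites, and use MaxEntScan to add candidates with only one good site, since mutations often create the other.
- Mutate your best few hundred candidates computationally, including their flanks. A delta score of 0.2 is a reasonable first cutoff, and 0.5 is more stringent.

Rank the hits by score and whether inclusion introduces a frameshift or stop codon, then check how many known cases you recovered. To break ties, try favouring candidates with denser enhancer and sparser silencer motifs than the 100 intronic bases on each side, as real exons tend to have. This may not hold for pseudoexons, so check it on your known cases, and treat antisense Alu repeats separately because they're silencer poor anyway. If computing is limited, start with one intron containing a published case.

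Expect false positives and some misses. Rare junctions in muscle RNA-seq strengthen a candidate, and a minigene assay is a realistic rotation experiment for your best few.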